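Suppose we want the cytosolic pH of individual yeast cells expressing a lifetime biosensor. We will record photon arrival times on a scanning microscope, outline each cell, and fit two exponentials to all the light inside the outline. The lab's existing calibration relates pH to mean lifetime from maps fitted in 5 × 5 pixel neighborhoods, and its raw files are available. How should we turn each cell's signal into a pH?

Each detected photon adds one count to its pixel's histogram of delays after the laser pulse. We model that histogram as background plus a scaled decay, a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. With a₁ + a₂ = 1, the amplitude-weighted mean lifetime is a₁τ₁ + a₂τ₂.

Histograms add linearly, but fitting is nonlinear, so fitting a sum need not reproduce the average of separate fits. In healthy human retinal pigment epithelium, whole-cell fits give consistently longer means than neighborhood fits, even when both fit well, perhaps because extra photons populate the slow tail. In cultured cells, neighborhood fits can read short at low counts and converge with whole-cell fits when photons are plentiful. Our calibration would convert any such gap into a pH error.

Individual cells also need a repeatable readout. For counts Hₖ at delays tₖ and laser repetition frequency f, define the phasor coordinates:

g = ΣHₖcos(2πftₖ)/ΣHₖ

s = ΣHₖsin(2πftₖ)/ΣHₖ

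These weighted averages require no fit. In pigment epithelial cells they repeat very well, whereas mean lifetimes repeat moderately and fitted components poorly. The procedure follows.

1. Sum each cell's raw histograms, omitting one-pixel borders and partial cells. Fit two exponentials by maximum likelihood, requiring at least 300 photons.
2. Process a few yeast recordings both ways. Results differ between labs, and the gap can depend on counts and fitting algorithm.
3. Split those recordings into alternate frames, and compare how well each cell's fitted values and phasors repeat.
4. Reprocess the calibration cell by cell, at counts similar to the experiment's. Include its phasors, which also shift slightly with pooling.
5. Plot instrument-corrected g and s against known pH, and assign each experimental cell the pH of the nearest point on that curve.

We will report fitted components as image averages and read single-cell pH from the rebuilt phasor curve, using a rebuilt lifetime curve only if our split recordings show that it also repeats well.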